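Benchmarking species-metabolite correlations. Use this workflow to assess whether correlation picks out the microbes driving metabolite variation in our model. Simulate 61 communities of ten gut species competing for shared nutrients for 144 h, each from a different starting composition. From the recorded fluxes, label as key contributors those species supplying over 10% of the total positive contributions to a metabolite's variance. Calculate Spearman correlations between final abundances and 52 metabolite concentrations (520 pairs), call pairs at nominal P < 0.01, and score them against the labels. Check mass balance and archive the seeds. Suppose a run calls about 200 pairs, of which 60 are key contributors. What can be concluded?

We have 60 hits among 200 calls, so precision is 30%. Could the nominal threshold explain the other 140? Even if all 520 pairs were unassociated, we would expect only about five chance calls, which is far too few.

Next we ask whether the calls and labels are fairly compared. They come from the same simulations, but correlation uses final abundance, while the labels use fluxes over time. A species can track a metabolite simply by competing with its producer, or finish at an abundance that poorly reflects its earlier activity. Those differences won't cancel, but they are exactly the weaknesses we set out to measure.

The labels also exclude small and negative contributors, so some false calls may involve species that do handle the metabolite. We would need to relabel 40 calls just to reach 50% precision, and admitting minor or buffering species would change our question about major drivers.

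We can conclude that correlation is an unreliable identifier of key contributors in this model: about 70% of its calls fail our definition. We need the total number of labelled pairs to calculate sensitivity or enrichment over guessing, and the percentage need not carry over to real guts.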